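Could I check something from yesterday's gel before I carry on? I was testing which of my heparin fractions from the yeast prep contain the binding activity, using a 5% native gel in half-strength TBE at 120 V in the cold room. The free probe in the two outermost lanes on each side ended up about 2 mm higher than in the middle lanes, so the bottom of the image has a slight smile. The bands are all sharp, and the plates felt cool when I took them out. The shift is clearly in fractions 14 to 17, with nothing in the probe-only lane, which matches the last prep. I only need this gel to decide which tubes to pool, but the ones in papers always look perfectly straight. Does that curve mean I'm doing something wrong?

No, a 2 mm smile with sharp bands is normal. The middle of a gel usually runs slightly warmer, and therefore faster, than the edges, even when the plates feel cool. Your control lane is clean and the activity elutes where it did last time, so go ahead and pool fractions 14 to 17. Keep a small aliquot of the pool so you can check recovery after the next step.

If you later want a straighter gel for a figure, drop to 80 to 100 V, use the central lanes, and load the empty wells with the same volume of binding buffer. For choosing fractions, there's no need to change anything.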